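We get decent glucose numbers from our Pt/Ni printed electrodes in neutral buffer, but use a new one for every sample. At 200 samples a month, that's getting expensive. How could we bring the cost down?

I'd try reusing them first. Even five samples per electrode cuts your consumption from 200 to 40 a month, and ten brings it to 20.

Assuming you use a cathodic prepulse to make the surface alkaline, start by holding at −0.2 V vs Ag/AgCl for 60 s after each scan, in the same solution. Then rinse, change the sample and apply your usual prepulse, which won't clean the electrode by itself. Nickel oxidizes the glucose here, and the mild negative hold probably releases bound gluconate, whereas 0 to +0.2 V can worsen the decline. Diluting samples and keeping exposure short should also extend their life.

Test this on three electrodes with twenty readings each, alternating real samples with a midrange standard and including occasional blanks for carryover. Try nearby hold potentials if the raw current keeps falling. Set your reuse limit a little before the standard drifts by 10%, or less if your work demands it. In routine use, check a standard every five samples. The printed reference may fail first, so if peaks shift, try an external Ag/AgCl before discarding the strip.

If protein fouling prevents reuse, ultrafiltration can help, but the filters may cost as much as the electrodes. Depositing the metals yourself on bare carbon strips or a repolishable glassy carbon electrode is another option, provided you can spare the time for batch checks.

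If you only need the glucose numbers, price up a glucose oxidase plate assay too. With bulk reagent, it may well be cheapest.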